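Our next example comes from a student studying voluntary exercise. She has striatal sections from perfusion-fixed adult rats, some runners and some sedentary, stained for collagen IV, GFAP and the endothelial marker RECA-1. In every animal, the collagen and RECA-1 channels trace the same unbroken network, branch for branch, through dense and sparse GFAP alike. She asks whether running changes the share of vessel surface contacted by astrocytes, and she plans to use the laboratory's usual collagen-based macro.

She should run the macro as planned. Let me explain why, and then we will walk through it.

A coverage measurement is only as good as its inventory of vessels. In perfusion-fixed adult rat brain, that inventory is often incomplete, because the stretches with the thickest GFAP wrapping can be nearly invisible in the collagen IV channel. This can happen in healthy animals and after pepsin treatment. Perhaps the antibody cannot get in, although that explanation is untested. When it happens, you throw away your best-covered vessels, your answer comes out too low, and you need to draw the vessels from another label.

But look at what she has. Her collagen follows the endothelium everywhere, including where GFAP is dense, in runners and sedentary animals alike. There are no missing stretches to recover. The evidence for dropout is narrow, and it does not say that every antibody and preparation must fail.

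So, first, she codes the files to hide which rats ran. Second, she segments the collagen channel and builds the outer vessel surface from that alone. Third, she segments GFAP by a consistent rule. Fourth, she finds processes that plainly sit against a vessel, measures their offset from the collagen surface, and uses that to set a contact distance for the entire experiment. Fifth, for each rat, she adds up the surface lying within that distance of GFAP, divides by the total vessel surface, and multiplies by one hundred. Finally, she compares the groups, counting each animal once.

When she writes this up, she should mention that the two vessel stains agreed. She should also call the outcome GFAP-positive coverage, since a question about endfoot swelling would take electron microscopy. For the question she actually asked, her sections and her usual analysis will do the job.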